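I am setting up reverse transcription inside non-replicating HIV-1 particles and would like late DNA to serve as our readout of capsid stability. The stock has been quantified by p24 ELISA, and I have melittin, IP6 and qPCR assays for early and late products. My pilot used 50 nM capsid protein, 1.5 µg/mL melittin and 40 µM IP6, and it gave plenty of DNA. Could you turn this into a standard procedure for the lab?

Leave the melittin dose open until you have tested it both with and without IP6. Your pilot shows that nucleotides get in, but making the reaction depend on IP6 can take more melittin than that. Below about 2.5 µg/mL at your particle input, late DNA can form without added IP6, possibly because leftover membrane supports the core. A productive reaction could therefore be a poor stability assay.

1. Hold the particles at 50 nM capsid protein. Use 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 5–8 µM of each dNTP, and 1.65 mM total ribonucleotides with equimolar magnesium.
2. Take 10 µg/mL melittin as your provisional dose, and test 1, 2.5, 5, 10 and 20 µg/mL. At every dose, pair a reaction containing 40 µM IP6 with one containing none.
3. Include no-melittin and no-dNTP controls, and incubate everything for 16 hours at 37°C.
4. Measure early and late DNA. For each dose, divide late copies with IP6 by late copies without it. When the denominator is at the no-dNTP background, report the ratio as a lower bound.
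5. Adopt a dose at which the ratio has reached a high plateau and the supplemented yield is still strong.
6. If late DNA persists without IP6, confirm that it requires dNTPs, which rules out plasmid carryover. Then raise the melittin. A fall confined to the unsupplemented reaction points to insufficient membrane disruption.
7. If the products will go into a cGAS assay, check your dose for interference using naked DNA. Melittin above about 25 µg/mL can inhibit that stage.

The evidence for the low-dose effect is limited and qualitative, and the membrane explanation is unproven. Repeat the paired titration when the melittin lot, particle concentration or lipid contamination changes, and do not assume it carries over to detergent-treated particles or isolated cores.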